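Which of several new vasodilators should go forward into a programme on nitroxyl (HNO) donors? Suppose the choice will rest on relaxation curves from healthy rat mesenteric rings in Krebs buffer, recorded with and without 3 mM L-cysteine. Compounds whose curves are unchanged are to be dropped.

Each curve yields a maximum, Emax, and a potency, pEC50 = −log10(EC50), with EC50 in mol/L. Scavenging the mediator can raise the dose required or reduce the relaxation attained. We therefore need two differences:

ΔpEC50 = pEC50(control) − pEC50(cysteine)

ΔEmax = Emax(control) − Emax(cysteine)

A clearly positive value of either means inhibition. This supports HNO without proving it, since cysteine inhibits sulfide donors too.

Two zeros can arise because HNO plays no part or because the scavenger test has failed. The latter happens in these arteries in chelator-free Krebs, where cysteine added five minutes earlier leaves the response to Angeli's salt, a known HNO donor, uninhibited. The proposed rule would discard that very compound.

It follows that the buffer must include EDTA, which restores that inhibition, with the conventional 26 µM or so as an initial value to refine. Since the rescue is not established for new donors, also calculate both differences for Angeli's salt in the same buffer and group, to show that the assay can detect HNO. Select compounds only from runs in which that reference is inhibited.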